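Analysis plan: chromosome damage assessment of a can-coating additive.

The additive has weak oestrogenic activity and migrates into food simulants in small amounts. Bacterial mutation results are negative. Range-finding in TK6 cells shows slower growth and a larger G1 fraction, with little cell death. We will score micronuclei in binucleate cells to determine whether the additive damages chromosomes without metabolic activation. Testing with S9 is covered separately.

The customary first choice would be 4- and 23-hour treatments, accepting a negative once toxicity is adequate. That design can miss oestradiol, which also accumulates cells in G1, possibly because too few divide during treatment. Recovery adds no contact time.

We will therefore run a concurrent 48-hour treatment. Every arm will have time-matched controls and end with washout and 23 hours in cytochalasin B (4.5 µg/mL). Cultures will stay below one million cells/mL.

Concentrations will be set separately by arm, with the highest roughly halving population doublings. Doublings will be calculated as log2(final/initial count), adjusted for dilution, in cultures without cytochalasin B.

Across three independent experiments, a significant, concentration-related increase exceeding historical limits at acceptable toxicity in any arm will count as positive and be reported with its duration. A negative will require all arms to be valid and negative, and will be qualified if marked arrest persists.

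We will justify exceeding 1.5–2 cell cycles as a precaution drawn from limited oestradiol evidence, with no established optimum duration.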